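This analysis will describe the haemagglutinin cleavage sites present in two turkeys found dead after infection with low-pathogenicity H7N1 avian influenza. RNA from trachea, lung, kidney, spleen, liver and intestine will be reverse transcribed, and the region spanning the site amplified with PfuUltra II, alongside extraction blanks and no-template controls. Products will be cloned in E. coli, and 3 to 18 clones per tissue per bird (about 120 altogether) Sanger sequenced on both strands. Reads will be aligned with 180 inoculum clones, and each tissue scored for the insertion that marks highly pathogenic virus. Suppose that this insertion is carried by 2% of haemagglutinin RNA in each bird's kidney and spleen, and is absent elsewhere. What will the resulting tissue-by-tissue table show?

Let's start in the kidney, where one haemagglutinin RNA in fifty carries the insertion, and follow it to the table. Reverse transcription and PCR should copy both forms about equally, since the insertion is short. A purine-rich stretch can cause some slippage, and cloning can be slightly biased, but we'd need roughly tenfold enrichment to make detection dependable, and neither should supply that. With adequate starting template, we arrive at a plate where about 2% of the colonies carry the insertion.

Now we pick colonies, and this is where nearly everything gets left behind. Each clone represents one molecule, and reading both strands only reads that molecule more accurately. We have about 120 clones across twelve samples, so about ten each. The chance of seeing at least one insertion is 1 − 0.98ⁿ, which gives 6% for three clones, 18% for ten and 30% for eighteen.

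Only four samples contain the variant, so roughly 40 clones count, and we expect about 0.8 insertion clones in the entire study. That means roughly a 45% chance of no positive samples, 40% of one and 15% of two or more. The chance of correctly finding all four is about one in a thousand. The 180 inoculum clones add no sensitivity in the tissues, and clean blanks say nothing about missed variants.

So we expect a table showing the low-pathogenicity site everywhere, or everywhere except for a single clone in one kidney or spleen. Most or all of the truly positive tissues will be scored negative, and a lone hit would misleadingly look like 10% in one organ. We should report clone counts and limits, since zero out of ten is compatible with up to about 26%. For 95% detection at 2%, we need about 150 clones per sample or, more practically, deep amplicon sequencing with adequate cDNA input.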